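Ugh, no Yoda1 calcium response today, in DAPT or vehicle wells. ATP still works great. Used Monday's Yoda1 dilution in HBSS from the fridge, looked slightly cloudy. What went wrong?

The Yoda1 has most likely precipitated. It is poorly soluble in water, and cold storage in HBSS would explain both the cloudiness and the lost activity. The ATP response shows that the cells, dye and imaging work, and failure in the vehicle wells clears DAPT.

Discard that dilution and bring a DMSO stock aliquot, typically 10 mM, to room temperature, checking that it is fully dissolved. Make any intermediate dilutions in DMSO, then mix briskly into room temperature or warm HBSS within minutes of use. Keep final DMSO matched at around 0.1%. Concentrated additions can also precipitate, so use a 2x or 3x solution and keep it below about 20 µM.

Before repeating the experiment, test a few spare wells with your usual dose, 5 to 10 µM, and vehicle, finishing each with ATP. A restored response settles it.

If fresh dilution fails, check that the HBSS contains calcium. ATP releases internal stores, so it can look fine in calcium-free buffer, whereas the Piezo1 signal needs influx. If the buffer is right, make new stock from powder, and only then try earlier passage cells. Keep the stock as single-use aliquots at −20 °C, since repeatedly opened DMSO takes up water.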